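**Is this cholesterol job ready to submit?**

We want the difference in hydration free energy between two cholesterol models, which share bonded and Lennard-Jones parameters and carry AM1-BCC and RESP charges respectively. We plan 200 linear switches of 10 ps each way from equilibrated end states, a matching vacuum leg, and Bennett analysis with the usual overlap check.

**Best answer**

A big solute and a brief switch can mean trouble, because an abrupt rearrangement that falls behind schedule dissipates heavily. When such a molecule is grown from nothing, water remains inside it too long. There it pays to supplement soft cores with enveloping distribution sampling, using negative smoothness and a moving offset to hurry the cavity open.

For that problem to arise, there must be a cavity to create. Your models have identical Lennard-Jones parameters, so water is excluded from essentially the same space throughout. It only has to adjust to altered charges, and the enveloping method gains little for purely electrostatic changes. Submit the linear protocol as it stands.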